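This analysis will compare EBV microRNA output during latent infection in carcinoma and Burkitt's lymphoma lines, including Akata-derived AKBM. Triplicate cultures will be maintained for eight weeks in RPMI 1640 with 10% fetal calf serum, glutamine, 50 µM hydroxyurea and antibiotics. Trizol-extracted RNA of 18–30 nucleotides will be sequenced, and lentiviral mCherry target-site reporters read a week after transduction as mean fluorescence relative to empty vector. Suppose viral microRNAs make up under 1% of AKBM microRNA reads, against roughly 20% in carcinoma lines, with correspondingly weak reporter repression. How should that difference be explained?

The tempting explanation is that latent EBV produces far less microRNA in Burkitt's cells than in carcinoma cells. That has a real basis, since BART microRNAs are particularly abundant in epithelial infection. However, the comparison assumes that the cells still carry the virus, and none of the planned controls checks this. Triplicates would lose it together, and empty-vector normalisation works equally well in uninfected cells.

Spontaneous loss might ordinarily be a modest concern, but this medium contains 50 µM hydroxyurea. Prolonged exposure at that concentration is an established way to cure Burkitt's cells of EBV episomes while allowing them to grow, and Akata cells are particularly prone to losing them. Eight weeks allows dozens of divisions. A culture with 10% viral reads would fall to roughly 1% if it lost nine tenths of its genomes, which is plausible here. Sharing the medium does not cancel the effect, because lines differ in episome retention and any integrated genomes persist. Weak reporter repression offers no independent support, since mean fluorescence averages over the same depleted population.

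The likeliest explanation is therefore that hydroxyurea has removed much of the EBV from AKBM, exaggerating any true lineage difference by an unknown amount. The comparison should be run from early-passage stocks without hydroxyurea, as withdrawing it will not restore lost virus. EBV genomes per cell should be measured by qPCR, and the infected fraction by EBER hybridisation or EBNA1 staining, at the start and at harvest. Only a gap that persists in verified infected cultures can be attributed to cell type.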